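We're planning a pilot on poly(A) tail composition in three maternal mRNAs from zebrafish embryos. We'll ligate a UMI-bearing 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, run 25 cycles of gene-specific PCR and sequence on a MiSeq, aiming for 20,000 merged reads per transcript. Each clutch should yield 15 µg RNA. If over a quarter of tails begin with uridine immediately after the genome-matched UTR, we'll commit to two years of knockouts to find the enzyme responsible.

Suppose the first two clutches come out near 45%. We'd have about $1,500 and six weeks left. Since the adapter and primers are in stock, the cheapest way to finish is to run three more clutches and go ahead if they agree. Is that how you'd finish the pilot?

More clutches would show whether the result varies between families, but 45% is already well above 25%, and counting error is small unless the libraries contain very few molecules, which the UMIs will reveal. The larger concern is an error that every clutch would repeat.

Ligation bias acts mainly at the extreme 3′ end, so it is a weak explanation for a base at the far side of a tail. Ordinary miscalls are too rare to give 45%. Nor is the biology impossible, since maternal RNAs can be shortened, uridylated and readenylated.

However, adapter ligation methods are best suited to reading tail length and terminal additions, where the adapter marks the position unambiguously. Here the scored base is defined by where a genome match stops, so any extra T at that boundary becomes a tail beginning with uridine. UTR ends are often U-rich, and reverse transcription followed by 25 PCR cycles can cause slippage where a T run meets a long A run. Whether that could approach 45% depends on junction sequences that have not been given. UMIs cannot correct reverse transcription errors, and they correct PCR errors only when molecules are read repeatedly, which 20,000 reads does not guarantee.

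Matching to a reference also assumes that the animals share its sequence. Zebrafish are highly polymorphic, and a maternal allele with one extra T could make a templated base look added. A heterozygous mother could give a figure near half, although this would be unlikely to explain all three transcripts. Neither artifact is established, but either could recur in three more clutches, so agreement would not justify two years of knockouts.

The remaining money is, with high confidence, better spent testing the junction. Synthetic RNAs carrying each UTR end and a pure A tail should be spiked into leftover RNA at realistic abundance, distinguished by an upstream tag, and taken through the identical workflow. The same regions should be sequenced from the mothers' genomic DNA. The knockouts should proceed only if the uridine fraction still exceeds a quarter after rescoring against those alleles and allowing for the false signal in the synthetic controls.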